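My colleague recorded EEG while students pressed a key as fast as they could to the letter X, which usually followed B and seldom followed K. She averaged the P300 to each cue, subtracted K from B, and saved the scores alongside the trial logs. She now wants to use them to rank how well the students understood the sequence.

The ranking is premature, because this enhancement seems to arise when a student actually uses B to get ready. Someone who understands but waits could score zero. She should recompute B minus K using trials paired on response time within students, and also compute fastest-third minus slowest-third amplitude among B trials. If the first difference disappears while the second resembles her original, she should describe her scores as cue use and ask about the sequence directly. Not every laboratory finds this, so her own recordings must provide the test.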